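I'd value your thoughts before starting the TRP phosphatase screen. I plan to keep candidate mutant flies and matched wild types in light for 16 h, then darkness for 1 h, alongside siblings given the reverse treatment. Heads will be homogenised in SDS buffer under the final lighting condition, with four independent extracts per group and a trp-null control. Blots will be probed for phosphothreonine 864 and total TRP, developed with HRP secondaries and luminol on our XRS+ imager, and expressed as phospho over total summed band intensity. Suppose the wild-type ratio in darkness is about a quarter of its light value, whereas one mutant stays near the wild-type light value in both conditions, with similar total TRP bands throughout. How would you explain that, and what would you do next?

The phospho-to-total ratio reflects the balance of kinase and phosphatase activity at threonine 864, and SDS halts both at homogenisation. Your wild type therefore loses about three quarters of that phosphorylation in darkness, while the mutant fails to. Could saturated luminol signals be flattening the difference? That is unlikely, since the imager flags saturated pixels and the wild type shows a fourfold drop from the same level.

I'd read this as impaired net dephosphorylation, making the gene a good candidate, although it could act indirectly by keeping the kinase active. Next I'd confirm with a second allele and photoreceptor-specific rescue, run a dark time course, and test whether the purified protein dephosphorylates TRP.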